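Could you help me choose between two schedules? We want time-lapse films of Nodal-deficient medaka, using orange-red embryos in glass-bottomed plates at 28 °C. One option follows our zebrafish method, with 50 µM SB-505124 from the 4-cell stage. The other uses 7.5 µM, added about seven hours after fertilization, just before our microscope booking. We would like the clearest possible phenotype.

Your first option assumes that a head start which helps in one species will help in a second. But sharing a signalling pathway doesn't guarantee that two embryos can withstand its inhibitor at the same age. That has to be learned for each animal.

For medaka, the limited evidence says that SB-505124 given before the blastula stage makes embryos disintegrate. The reason is unknown. Four cells is well inside that period, so in reaching for a stronger phenotype you should expect to lose the embryos you meant to film. You might then blame the concentration and dilute the drug without ever changing the schedule.

Use the second option, letting morphology set the exact time. Raise the eggs without inhibitor to stages 10–11, usually 6–8 hours, and remove any that lag. Don't drift into gastrulation, when Nodal will already have acted. Leave the chorions on, add 0.75 µL of 10 mM stock per mL, and film in the drug until about 45 hours. Modest as it sounds, 7.5 µM gives intact embryos with lost somites, severe central nervous system defects and frequent cyclopia.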